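A detector cannot tell you what changed the light reaching it. Anything that glows or absorbs in your band gets booked to your target.

Consider gels of silk and tissue matrix, whose crosslinking is followed by rising fluorescence. The matrix has a glow of its own, which drops when enzyme and peroxide are added, possibly through oxidation. Crosslinking then reads low, or even negative.

Or consider filming neural activity through a mouse's cleared skull. Blood absorbs some of the light, and when the animal runs, the image can brighten regardless of neurons, possibly because vessels narrow. Both measurements have an uninvited contributor.

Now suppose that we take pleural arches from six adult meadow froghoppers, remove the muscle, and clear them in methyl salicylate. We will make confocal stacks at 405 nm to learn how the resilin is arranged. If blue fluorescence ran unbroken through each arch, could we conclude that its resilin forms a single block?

We could not. Resilin corresponds to the crosslinks or the neurons, and chitinous cuticle to the matrix or the blood. Cuticle shines blue at 405 nm too, so a partition would look like more resilin, and separate compartments would merge.

Our interference is built into the anatomy, so subtracting a control trace won't help. Give resilin another colour. Stain overnight with 0.01 mg/ml Acridine Orange, excite at 488 nm and collect 520–580 nm. Keep 405 nm, collecting 410–465 nm, for cuticle. Then look for a large resilin region and a smaller ovoid one, with thin cuticle between them.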